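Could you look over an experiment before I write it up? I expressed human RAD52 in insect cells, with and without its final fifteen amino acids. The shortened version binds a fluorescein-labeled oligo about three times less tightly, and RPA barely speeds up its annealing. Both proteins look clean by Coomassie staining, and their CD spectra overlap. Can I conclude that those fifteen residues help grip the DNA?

First find out which rings you purified. Your deletion could favor closed rings over open ones, which Coomassie staining and CD would miss. Closure alone can cost roughly tenfold in affinity and remove RPA stimulation. Findings differ among labs, and some preparations are entirely closed, so check both of yours.

Run each on Resource S at pH 7.0 with 0.2–0.6 M NaCl. Expect open rings first, and confirm by electron microscopy. Repeat your assays open against open at equal ring concentrations. Recovery points to control of ring opening, while a lasting defect warrants testing direct binding.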